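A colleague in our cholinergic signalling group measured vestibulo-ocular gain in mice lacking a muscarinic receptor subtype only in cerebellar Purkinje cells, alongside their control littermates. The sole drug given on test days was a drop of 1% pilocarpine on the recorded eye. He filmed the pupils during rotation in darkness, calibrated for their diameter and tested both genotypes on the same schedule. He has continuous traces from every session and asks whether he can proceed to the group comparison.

The preparation is appropriate, and he can proceed. The question in a muscarinic experiment is whether the manipulation reaches the iris. A systemic antagonist such as scopolamine does, blocking the sphincter receptors through which pilocarpine works. Pupils can then remain too large for the camera, which is the reason for supplementing pilocarpine with brimonidine/timolol across all groups to lessen adrenergic dilation.

Here the deletion is confined to Purkinje cells, and no animal received an antagonist. The iris retains its receptors in both genotypes, so pilocarpine has its normal target. His uninterrupted traces fit that expectation. There is no reason to repeat the sessions with additional drops, particularly as absorbed brimonidine could make the mice drowsy and reduce their reflexes.

He has already dealt with the routine concerns by matching the drops and timing and by allowing for pupil diameter. He should now calculate the ratio of eye amplitude to table amplitude at each frequency and compare genotypes, treating the mouse as the unit of analysis.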